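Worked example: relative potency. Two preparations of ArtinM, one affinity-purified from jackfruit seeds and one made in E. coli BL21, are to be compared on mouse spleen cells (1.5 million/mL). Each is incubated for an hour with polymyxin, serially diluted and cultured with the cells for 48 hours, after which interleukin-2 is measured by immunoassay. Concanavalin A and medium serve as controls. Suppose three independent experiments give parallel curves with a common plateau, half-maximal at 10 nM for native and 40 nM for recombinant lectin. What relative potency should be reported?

Parallel curves with a common plateau mean that one preparation behaves like a dilution of the other, so a single ratio describes them. Taking native lectin as the reference, that ratio is 10 nM divided by 40 nM.

The E. coli preparation could carry lipopolysaccharide, so consider what that would do to your readout. The immunoassay detects interleukin-2, which in these cultures comes mainly from activated T cells. Endotoxin chiefly stimulates B cells and macrophages, and if the recombinant lectin were inactive, you would expect little interleukin-2, certainly not a full curve reaching the native plateau. Endotoxin might enhance a lectin response through accessory cells, but it would have to shift the curve substantially despite polymyxin while preserving both slope and maximum. That is unlikely, and I would not discount the result for it.

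The other point is what the molar concentrations count. Native ArtinM is a tetramer, whereas the bacterially expressed protein can be monomeric. If you counted native tetramers but recombinant monomers, 10 nM and 40 nM would represent about the same protein mass. This would leave the per-molecule ratio intact but change the per-mass ratio fourfold, so state the molecular masses used. If both concentrations count subunits, the molar and mass ratios agree.

Report a relative potency of 0.25, or 25%, for recombinant against native ArtinM for interleukin-2 induction, on the stated molar basis. In other words, four times the concentration of recombinant lectin gives the same response, with no loss of maximal effect. Give a confidence interval from the log potency ratios of the three experiments.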